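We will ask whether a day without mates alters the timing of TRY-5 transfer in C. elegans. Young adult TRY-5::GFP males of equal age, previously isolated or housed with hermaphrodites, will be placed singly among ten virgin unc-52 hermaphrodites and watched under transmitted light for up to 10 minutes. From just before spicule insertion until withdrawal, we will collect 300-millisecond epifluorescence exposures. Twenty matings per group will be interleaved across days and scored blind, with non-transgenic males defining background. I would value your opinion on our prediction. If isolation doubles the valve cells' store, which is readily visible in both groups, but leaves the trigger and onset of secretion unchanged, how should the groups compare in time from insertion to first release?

The amount stored and the moment when secretion begins are separate quantities, and your premise changes only the first. The one way a larger store could shift the measured time is through detection, since a brighter signal crosses a visibility threshold sooner. That would matter if release in the dimmer group stayed invisible for several frames. Here the store is readily visible in both groups and its discharge is a rapid movement of concentrated material, so any advantage should be roughly a frame or less, too little to matter against variation between matings.

Timing from spicule insertion also removes any difference in how quickly isolated males find a mate or locate the vulva. Equal ages, interleaving and blind scoring make the comparison fair. Report the difference between groups with its confidence interval, so that readers can see how closely they agree.

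Isolated males may release a brighter bolus, but the time from insertion to first release should be essentially the same in both groups.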